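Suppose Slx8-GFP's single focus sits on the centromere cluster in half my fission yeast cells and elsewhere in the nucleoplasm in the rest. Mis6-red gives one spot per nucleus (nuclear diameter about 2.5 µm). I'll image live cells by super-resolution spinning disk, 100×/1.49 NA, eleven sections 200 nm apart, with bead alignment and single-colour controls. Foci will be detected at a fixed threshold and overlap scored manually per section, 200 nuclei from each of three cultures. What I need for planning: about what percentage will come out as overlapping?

I start with a true value of 50% and ask what could add to it or subtract from it.

Chance overlap could add some, since the nucleus is small. Its volume is about 8 µm³. If I call spots overlapping within roughly 0.25 µm laterally and 0.5 µm axially, the capture volume is about 0.13 µm³, or under 2% of the nucleus. Even generous scoring makes that only about 5%. Applied to the unassociated half, this adds one to three percentage points. Reaching 60% would require a capture volume around a fifth of the nucleus, which is implausible with one spot per colour scored by section.

Stack depth could subtract some. Eleven sections span 2 µm, leaving about 0.25 µm uncovered at each pole of a centred nucleus. Centromeres are peripheral, so roughly a fifth could lie in those caps, but axial blur should bring most into the end sections. Scoring only nuclei with both spots visible leaves little bias.

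Movement could also separate true pairs. At a rough chromatin diffusion coefficient of 0.001 µm² per second, half a second between colours gives about 30 nm per axis, and five seconds gives about 100 nm. Both are below my overlap distance, especially if colours alternate at each section.

I would plan on about 50% overlapping, roughly 45 to 55% of nuclei with both spots detected, or around 100 per 200 scored. Chance alone would give only a few percent.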